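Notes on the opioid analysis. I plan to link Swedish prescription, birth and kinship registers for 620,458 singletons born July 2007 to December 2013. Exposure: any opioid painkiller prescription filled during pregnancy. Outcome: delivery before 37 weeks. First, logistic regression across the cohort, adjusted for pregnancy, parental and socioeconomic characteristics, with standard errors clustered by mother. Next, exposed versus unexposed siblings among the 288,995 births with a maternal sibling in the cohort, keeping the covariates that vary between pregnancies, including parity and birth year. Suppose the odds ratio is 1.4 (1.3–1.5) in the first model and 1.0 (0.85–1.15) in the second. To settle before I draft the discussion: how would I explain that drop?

Comparing siblings removes what stays constant in a mother, including genetics, chronic pain liability and lasting social circumstances. If attributing the drop to those proved wrong, the first place I would look is the change of sample, since mothers with several births in six and a half years are a selected group. However, they supply nearly half your cohort. For restriction alone to explain the drop, the odds ratio would have to be about 1.0 among them and roughly 1.9 among everyone else, which is unlikely. Rerunning your first model on the 288,995 births checks this directly.

Neither model can see errors in defining exposure. Some filled prescriptions go untaken, and sibling comparisons amplify the resulting dilution, but erasing an odds ratio of 1.4 would require most sibling differences in exposure to be spurious. That is implausible for drugs usually prescribed in short episodes. Preterm delivery also leaves roughly 10–15% less time to fill a prescription. That lowers both estimates, so it explains little of the gap, although it could hide a small effect. Counting only fills before a fixed early cutoff would check it.

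I would explain the drop as most likely reflecting confounding by stable maternal or familial factors that your covariates missed. Report the ordinary model in the sibling subset alongside it, where I expect a value near 1.4. Your result argues against a causal effect of that size, while remaining compatible with a small one and saying little about prolonged or high-dose use.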